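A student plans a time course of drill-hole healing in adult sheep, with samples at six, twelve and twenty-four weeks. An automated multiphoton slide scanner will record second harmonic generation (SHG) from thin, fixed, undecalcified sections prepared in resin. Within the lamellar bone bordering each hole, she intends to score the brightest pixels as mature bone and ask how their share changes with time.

**1. What could her brightest pixels contain?**

They could contain deep osteoid, the unmineralized layer lying against the bone. It has few fibrils but can outshine densely fibrillar bone, so her score could rank maturity backwards. If mineral weakens the signal, or if osteoid collagen is arranged to emit more, that would help explain the reversal.

**2. What should she check before scanning the series?**

She should image a few sections by SHG, then by backscattered electrons, and overlay each pair to look for signal beyond the mineral. Alignment needs internal landmarks, since high-energy backscatter misses osteoid. She should also divide osteoid intensity by bone intensity, using unsaturated, background-subtracted regions of matched lamellar orientation outside the roughly 10 µm mineral transition. Only a ratio above one indicates brighter osteoid.

**3. What follows if SHG overruns the mineral?**

Her images include unmineralized tissue, even where the ratio is low. She should set the brightness score aside and first try labeling bone at each time point from a registered mineral map of each scanned section.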